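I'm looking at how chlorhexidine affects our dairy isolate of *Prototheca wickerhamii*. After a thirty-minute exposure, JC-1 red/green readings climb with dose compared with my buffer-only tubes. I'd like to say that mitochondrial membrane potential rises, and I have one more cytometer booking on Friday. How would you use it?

Spend Friday testing whether known depolarization lowers your readout. CCCP can paradoxically raise it in this species, although that evidence is thin. Stain buffer, chlorhexidine and several CCCP doses together, with matched solvent controls and unstained blanks. Subtract background and normalize each red/green ratio to its vehicle. Unless CCCP falls clearly below 1, your increase suggests only a possible mitochondrial disturbance, with neither a rise nor a fall in potential established. If it does fall, confirm your conclusion using a different potential probe that also passes an uncoupler test.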